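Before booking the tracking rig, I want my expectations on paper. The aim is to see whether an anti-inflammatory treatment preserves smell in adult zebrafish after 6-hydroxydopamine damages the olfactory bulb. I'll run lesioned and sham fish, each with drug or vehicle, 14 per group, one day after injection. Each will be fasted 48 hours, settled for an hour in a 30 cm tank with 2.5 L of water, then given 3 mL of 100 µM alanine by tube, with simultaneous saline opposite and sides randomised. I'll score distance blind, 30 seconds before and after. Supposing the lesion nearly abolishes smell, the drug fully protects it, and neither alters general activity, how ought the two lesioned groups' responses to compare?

The comparison depends first on whether enough alanine reaches the fish. Three millilitres at 100 µM supplies 0.3 µmol, giving 0.12 µM if mixed throughout 2.5 L. That is towards the low end of zebrafish amino acid sensitivity, but mixing will be incomplete during scoring. A plume occupying roughly 30 to 300 mL would contain 1 to 10 µM, comfortably detectable by an intact nose. Dilution should therefore leave a useful local stimulus.

Timing is the next concern. Diffusion moves alanine only a few tenths of a millimetre in 30 seconds, but the delivery current should spread it over several centimetres. A fish swimming at roughly 5 cm per second covers about 150 cm in that window, or five tank lengths. Most fish should meet the plume with time to respond, although late encounters will soften the average. Erasing the difference would require most fish to stay still or away from the inlet, which is unlikely after settling and with general activity preserved.

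Fish without smell might also respond to the water movement or taste the alanine. Delivery disturbance is shared by all groups, and the opposing saline balances its direction. Taste could leave a residual response, but would have to drive nearly the whole normal reaction to hide the protection. Searching in response to such a dilute amino acid plume depends mainly on smell, so this is unlikely.

Under the stated assumptions, lesioned fish given the drug should respond clearly more than lesioned fish given vehicle. Their distance swum should rise after alanine by about as much as in the sham groups, or, if distance from the inlet is scored, they should approach it similarly. Lesioned vehicle fish should change little from a comparable baseline. The two sham groups should respond alike, so the drug's benefit should appear only in lesioned fish.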